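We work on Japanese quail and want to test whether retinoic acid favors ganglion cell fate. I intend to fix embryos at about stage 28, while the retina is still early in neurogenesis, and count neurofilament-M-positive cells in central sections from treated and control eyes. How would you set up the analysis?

Report that count as mixed neuronal precursors and young neurons. In central chick retina at E5–E6, neurofilament-M labels precursors of every neuronal class, so treat early quail labeling as mixed too, whatever the cells' shape or position. Otherwise, extra neurogenesis could pass for a fate change.

For ganglion cells, try counting Islet1-positive, Prox1-negative cells in sections matched by stage and location. Since your treatment might speed development, also stain for choline acetyltransferase and drop the positive cells, which are early amacrine cells, before comparing groups.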